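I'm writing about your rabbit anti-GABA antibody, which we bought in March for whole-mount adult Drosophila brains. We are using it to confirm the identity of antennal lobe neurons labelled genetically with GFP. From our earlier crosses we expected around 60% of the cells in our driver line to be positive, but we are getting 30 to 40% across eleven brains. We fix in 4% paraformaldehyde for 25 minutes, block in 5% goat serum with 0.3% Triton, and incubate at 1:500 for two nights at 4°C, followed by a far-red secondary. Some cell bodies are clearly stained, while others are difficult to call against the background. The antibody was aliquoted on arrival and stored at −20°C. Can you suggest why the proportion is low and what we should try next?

The likeliest staining problem is GABA washing out of weakly fixed cells, since paraformaldehyde alone retains it poorly. Your storage sounds fine.

Dissect quickly and compare your usual fixative with one containing 0.1% glutaraldehyde, quenching autofluorescence afterwards with fresh 0.1% sodium borohydride. Add anti-GFP if the GFP dims.

If staining fades with depth, penetration is limiting, so try 0.5% Triton and three to four nights in primary. For uniformly faint cells, try 1:250 with longer washes. Include a no-primary control and score single optical sections.

If neighbouring GABAergic cells stain strongly while your proportion stays unchanged, 30 to 40% may be correct, as genetic labelling can overestimate adult expression. Did your 60% come from dividing a Gad1 FLP-out count by the driver's total? That ratio may be too high, because intersections can label cells outside the parent pattern. Gad1 in situ hybridisation in your GFP-labelled driver line would settle the proportion.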